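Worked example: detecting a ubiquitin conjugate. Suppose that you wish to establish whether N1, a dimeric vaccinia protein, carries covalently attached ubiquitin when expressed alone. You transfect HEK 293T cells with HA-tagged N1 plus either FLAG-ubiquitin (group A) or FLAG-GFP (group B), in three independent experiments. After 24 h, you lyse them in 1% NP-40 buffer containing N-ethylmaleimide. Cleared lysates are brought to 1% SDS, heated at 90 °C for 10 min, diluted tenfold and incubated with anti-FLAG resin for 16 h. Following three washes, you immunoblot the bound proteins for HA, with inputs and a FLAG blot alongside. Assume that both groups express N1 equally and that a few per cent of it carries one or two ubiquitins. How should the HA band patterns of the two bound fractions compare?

Group A should show HA bands at roughly 24 and 33 kDa, corresponding to N1 carrying one and two ubiquitins, while group B should show essentially none. Unmodified HA-N1, at about 15 kDa, should dominate both inputs but be absent or faint in both bound fractions.

The resin captures FLAG, so N1 is recovered only when attached to something FLAG-tagged. In A, each FLAG-ubiquitin adds roughly 9 kDa, and N-ethylmaleimide protects the linkage from deubiquitylases. In B, N1 carries only endogenous, untagged ubiquitin and washes away, although the FLAG blot will show captured FLAG-GFP.

Because N1 is a dimer, you might wonder whether unmodified subunits could ride along with modified ones, or with another ubiquitylated protein. That requires non-covalent contacts, which heating to 90 °C in 1% SDS disrupts. Substantial reassembly is unlikely in the diluted lysate, which still contains 0.1% SDS.

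The shifted HA bands, recovered only in A after denaturation, therefore indicate that ubiquitin is covalently attached to N1 without any need for other viral proteins.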